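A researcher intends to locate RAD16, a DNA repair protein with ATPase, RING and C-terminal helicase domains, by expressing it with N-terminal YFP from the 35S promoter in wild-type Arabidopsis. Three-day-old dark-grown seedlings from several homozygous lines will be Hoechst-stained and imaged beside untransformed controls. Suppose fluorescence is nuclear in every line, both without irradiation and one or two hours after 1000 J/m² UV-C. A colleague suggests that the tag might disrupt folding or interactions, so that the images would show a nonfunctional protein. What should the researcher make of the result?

Your colleague is right that fluorescence does not demonstrate repair activity, since YFP can mature on a partner that no longer works. To change your conclusion about location, though, the tag would have to put RAD16 in the nucleus when it normally resides elsewhere. Losing ATPase activity or a RING interaction would not usually do that, and YFP has no nuclear localization signal of its own. Serious misfolding would more likely give weak fluorescence or aggregates. An N-terminal tag could mask an organellar targeting sequence, but nothing here suggests one, and the nucleus is where a repair protein of this family should act.

Cleaved YFP could enter nuclei by diffusion, but at about 27 kDa it would also label the cytoplasm. The intact fusion should be well over 100 kDa, so clear nuclear enrichment points to import directed by RAD16. Overexpression from 35S is also an unlikely explanation, because overloading import would tend to leave protein in the cytoplasm, and several lines, probably expressing at different levels, agree. Hoechst and the untransformed seedlings establish the compartment and account for autofluorescence.

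You can report that YFP-RAD16 is nuclear in dark-grown seedlings without irradiation and remains so one and two hours after UV-C. This supports RAD16 being a nuclear protein that does not need UV damage to get there. Complementation of a rad16 mutant would be needed to claim that the fusion is functional, but the localization result stands without it.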